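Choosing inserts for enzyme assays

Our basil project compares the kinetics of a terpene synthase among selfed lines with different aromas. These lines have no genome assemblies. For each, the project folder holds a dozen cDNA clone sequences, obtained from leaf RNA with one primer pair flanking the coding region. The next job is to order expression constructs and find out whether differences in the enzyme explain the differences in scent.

These clones are samples of a PCR product, in which transcripts are represented according to both abundance and ease of amplification. Even a homozygous line may express duplicated first exons with different 5′ UTRs and different codons. The forward primer can then decide the majority, and you could end up assaying the plant's minor enzyme.

1. Before ordering, amplify every line with two non-overlapping 5′ UTR forward primers, one near the start codon and one farther upstream, each separately with a common 3′ UTR primer. Repeating the original pair only repeats its bias.
2. Clone all product sizes, since another copy may differ in length.
3. Sequence about twelve clones per reaction, grouping by UTR and coding sequence. Keep separate tallies, because pooling hides disagreement.
4. If majorities differ or an alternative recurs, splice variants aside, sequence the genomic locus and upstream region to distinguish copies from alleles. Order every confirmed form.
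5. Before calling one form the main leaf transcript, run 5′ RACE from a shared exon, which needs no gene-specific forward primer.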